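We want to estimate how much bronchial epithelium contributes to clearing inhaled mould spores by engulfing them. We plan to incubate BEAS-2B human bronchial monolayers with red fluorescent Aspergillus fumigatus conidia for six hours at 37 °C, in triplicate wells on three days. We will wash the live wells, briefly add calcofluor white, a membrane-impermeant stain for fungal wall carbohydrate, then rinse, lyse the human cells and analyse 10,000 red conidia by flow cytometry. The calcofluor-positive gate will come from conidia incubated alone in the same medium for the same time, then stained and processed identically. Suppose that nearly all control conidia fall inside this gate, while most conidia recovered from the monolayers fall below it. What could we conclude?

A conidium could be dim because a host membrane kept calcofluor away, or because its wall bound little dye. Reading dimness as engulfment assumes that exposed conidia on the monolayer stain as brightly as those incubated alone.

Over six hours in warm medium, however, conidia break dormancy, swell, shed their hydrophobic coat and build new wall. Resting conidia stain weakly with calcofluor, whereas swollen ones stain much more strongly. Doubling the diameter alone gives four times the surface area. Our gate will therefore probably be set on swollen, bright spores. On the monolayer, epithelial cells consume nutrients and release antimicrobial factors, either of which could delay swelling. Conidia that stayed outside but developed slowly could then fall below the gate. Matching the medium and time does not match their developmental state.

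Could dye reach internal conidia after lysis, or through damaged cells? Rinsing and brief staining of live cells limit both, and either would make conidia brighter, so neither explains a dim majority. Host debris is also an unlikely explanation, since we select red fluorescent particles. Washing matters more for the denominator, because it removes unattached spores. Any percentage we obtain describes the retained conidia, which may be a small share of those added.

We could conclude only that most retained conidia bound less calcofluor than the controls. We are confident that this cannot by itself establish engulfment, much less clearance in an airway, because there is a substantial risk of counting delayed extracellular spores as internal. To separate the two, we should stain conidia from parallel monolayers after lysis, when all are exposed, alongside identically treated controls. If they remain dim, the gate is reporting wall state. We should also count internal and external conidia directly in confocal stacks of intact monolayers with a host membrane marker, and accept the flow estimate only if those counts agree with it.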